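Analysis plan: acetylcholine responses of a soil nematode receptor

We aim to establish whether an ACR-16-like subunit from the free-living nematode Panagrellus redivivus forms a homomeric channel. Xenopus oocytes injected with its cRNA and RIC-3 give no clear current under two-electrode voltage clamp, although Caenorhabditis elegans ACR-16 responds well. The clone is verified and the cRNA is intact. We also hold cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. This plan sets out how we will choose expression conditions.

The effects of accessory proteins on oocyte currents are not additive. Helpers that each rescue a receptor can shrink or abolish its current when injected together, so a silent pool would not rule out any member. We will therefore test them singly, including the supposed partners NRA-2 and NRA-4.

1. Receptor plus RIC-3 will be the baseline. C. elegans ACR-16 plus RIC-3 will be the positive control.
2. Most oocytes will go to three groups: baseline plus NRA-2, baseline plus NRA-4, and baseline plus EMC-6. NRA-2 has the best support. The other four candidates have low priority.
3. We will inject 12.5 ng of each cRNA in a total of 50 nL and record 12 to 15 oocytes per group with 100 µM acetylcholine. A rescue may yield only tens of nanoamperes, with wide scatter.
4. Groups will be compared within each recording day, through at least day three, because weak currents develop slowly.
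5. The best group will be confirmed in another oocyte batch. Further helpers will then be added individually, and a combination will be retained only if it beats the best single addition. If all single additions fail, we will try pairs.
6. In these comparisons, an unrelated cRNA will equalize total RNA. If it lowers the current as much as the extra helper does, we will suspect overload. A larger loss with the helper will suggest interference.
7. If currents remain too small for concentration-response curves, we will substitute the large intracellular loop of the C. elegans receptor and repeat the screen. We will compare the reciprocal chimera with the C. elegans parent and report chimera pharmacology as approximate, since EC50 values and Hill slopes can shift about twofold.

The evidence for these priorities comes mainly from one receptor and its chimera. Our own replicated comparisons will decide the final mixture.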